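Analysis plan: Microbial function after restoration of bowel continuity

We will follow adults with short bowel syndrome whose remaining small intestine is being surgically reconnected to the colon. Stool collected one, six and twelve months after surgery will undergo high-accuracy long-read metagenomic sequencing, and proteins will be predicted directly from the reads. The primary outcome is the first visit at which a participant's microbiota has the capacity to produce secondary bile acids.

Matches to baiA, baiB, baiCD, baiF and baiH can coincide in short bowel stool containing almost no secondary bile acids, so counting genes could date recovery too early. Detection of baiE will therefore define the outcome. We will treat baiG and baiI as corroboration, and their absence will prompt alignment review without excluding production. To limit false negatives, references will span Clostridium scindens, uncultured Oscillospiraceae, Dorea sp. AM58-8 and Eubacterium sp. c-25. We will not simply relax thresholds, which risks admitting baiE-like genes outside complete operons. Because this rule is provisional, we will measure bile acids in a subset.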